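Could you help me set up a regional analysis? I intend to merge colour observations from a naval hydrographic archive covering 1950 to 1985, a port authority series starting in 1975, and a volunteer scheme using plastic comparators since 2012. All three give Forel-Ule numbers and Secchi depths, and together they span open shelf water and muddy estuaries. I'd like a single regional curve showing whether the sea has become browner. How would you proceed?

Before merging anything, find out whether each source contains the upper half of the scale. Historical records can go years with almost no classes 12-21 despite very turbid water. Your curve could then rise because practice changed or a different source took over. This gap is known from slender evidence in coastal monitoring and isn't established for pooled archives, so examine your own.

1. Remove values outside 1-21, keeping the source attached to every row. This cleaning won't expose a gap, and a good overall correlation between colour and Secchi depth won't exclude one.

2. Build the table that matters most. For every source and year, count samples with Secchi depth of 2 m or less, and how many of them reached class 12.

3. Read each source separately. High classes throughout make a missing upper set unlikely there. Years spent mostly on the clear shelf say little, because such water shouldn't score that high. Years of plentiful turbid samples with almost no high classes are suspect.

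4. End any suspect period where high classes start appearing consistently. An isolated earlier reading doesn't demonstrate routine use of the full scale.

5. Ask that source for equipment records. Crews may have seldom used the Ule set, which covers 12-21, but the estuaries may also have been greener. The table can't choose between these, and paperwork that never mentions equipment is no proof of continuity.

6. Prepare a Secchi analysis as an alternative. It addresses clarity and cannot demonstrate browning. Check the recording precision, since whole metres can mask change where the disc vanishes at 1-2 m.

If all three sources show high classes throughout, proceed with your curve. If a gap remains unexplained, omitting it could remove real change and won't certify the later data. In that event, present curves with and without the whole suspect period, and state that browning across the boundary is unresolved.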